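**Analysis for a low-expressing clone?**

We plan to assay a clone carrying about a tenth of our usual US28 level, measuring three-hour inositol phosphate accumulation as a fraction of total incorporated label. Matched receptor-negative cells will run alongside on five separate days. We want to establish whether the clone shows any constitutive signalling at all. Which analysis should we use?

**Best answer**

Uneven labelling might worry people, but your normalisation handles it.

Reduced receptor with a downstream readout does invite a mistake. Outputs near a ceiling understate losses, and US28 keeps about half its signal at a tenth of its expression, probably for that reason. That matters when you infer an amount of receptor or compare degrees of activity. You are asking only whether activity exists, and saturation cannot create a signal in its absence.

Analyse it normally. Average the technical wells, pair clone and control by day, and run a paired t-test on the five pairs. Report the mean difference with its confidence interval.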